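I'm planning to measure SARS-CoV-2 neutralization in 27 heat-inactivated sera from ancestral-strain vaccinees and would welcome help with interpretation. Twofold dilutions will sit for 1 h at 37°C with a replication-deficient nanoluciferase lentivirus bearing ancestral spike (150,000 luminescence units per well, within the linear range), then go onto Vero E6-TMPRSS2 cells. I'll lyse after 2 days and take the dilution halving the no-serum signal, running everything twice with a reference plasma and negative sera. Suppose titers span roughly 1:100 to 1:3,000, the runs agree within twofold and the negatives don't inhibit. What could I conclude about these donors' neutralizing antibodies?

Let's imagine that these titers turned out wrong despite clean controls, and ask where that could have happened. One candidate is the particle, since a lentivirus differs from authentic virus in spike density and reports only one round of entry. However, vaccine-induced neutralizing antibodies act mainly by blocking spike-mediated entry, which is what we measure, with a matched spike and TMPRSS2 available. We might shift absolute titers severalfold, but we are unlikely to scramble a thirtyfold range.

Could light fail to track infection? We are in the linear range, with the same input in every well and no viral spread, so halving the signal should approximate halving entry.

What our negative sera cannot reveal is an inhibitor peculiar to one donor, such as an antiretroviral drug acting on the vector. That is unlikely in ordinary vaccinees, and we could check any suspect serum against a VSV-G pseudotype.

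So we can conclude that these donors have antibodies neutralizing ancestral-spike entry, with 50% titers spanning about thirtyfold, and that the broad ranking would probably hold with authentic virus. We should report pseudovirus titers relative to the reference plasma and treat twofold differences as unresolved. The numbers don't establish variant coverage or individual protection.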